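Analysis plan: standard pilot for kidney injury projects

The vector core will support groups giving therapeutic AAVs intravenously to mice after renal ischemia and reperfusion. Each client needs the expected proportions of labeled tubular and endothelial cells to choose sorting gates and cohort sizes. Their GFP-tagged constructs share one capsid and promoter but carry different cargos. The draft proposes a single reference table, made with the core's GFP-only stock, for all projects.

Rationale. A shared table assumes that labeling is independent of cargo, which fails in mouse stroke. Seven days after intravenous PHP.eB, the endothelial share of labeled cells is about half with GFP and about 1% with NeuroD1-GFP, a gap that might reflect altered vessel crossing or weaker GFP output. Injured kidney will not necessarily show this, so each construct will be checked.

Groups. About three injured mice will receive the client's construct and three the reporter, using the client's injury model, dose, route and injection time. Three healthy mice will receive the reporter.

Measurements. On day 7, and in further mice at the client's endpoint, matched injured regions will be stained for GFP, CD31, a tubular marker and the cargo.

Analysis. For each mouse, marker-positive green cells will be divided by all green cells. The primary contrast is construct versus reporter in injured mice. Sort yields estimated from sections will remain provisional until checked by cytometry.

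Decision. The core will replace the shared table with a report for each construct and base cohort advice on that report.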